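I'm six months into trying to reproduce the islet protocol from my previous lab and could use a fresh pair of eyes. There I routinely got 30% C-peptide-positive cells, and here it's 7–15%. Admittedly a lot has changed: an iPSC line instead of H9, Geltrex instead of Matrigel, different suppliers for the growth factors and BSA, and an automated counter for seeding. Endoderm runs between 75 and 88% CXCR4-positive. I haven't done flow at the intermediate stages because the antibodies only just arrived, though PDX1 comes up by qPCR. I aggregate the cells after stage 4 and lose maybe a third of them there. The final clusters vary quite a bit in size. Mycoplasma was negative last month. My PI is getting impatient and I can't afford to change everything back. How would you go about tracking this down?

My best bet is that the iPSC line makes fewer NKX6.1-positive progenitors on timings tuned for H9. PDX1 qPCR won't reveal that, so run PDX1/NKX6.1 flow at the end of stage 4. Below roughly 40% double positive, look upstream; above it, focus on aggregation onwards, but check CDX2 too if stages 2 to 4 lack a BMP inhibitor. The double positives can then carry an intestinal program and make few endocrine cells. If many co-stain for CDX2, try 50 ng/mL Noggin throughout those stages. It may not suit every line, so check that NKX6.1 holds and C-peptide yield rises, since lower CDX2 alone doesn't guarantee that.

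1. Line and density come first. Check the counter against a haemocytometer, then try 0.7, 1 and 1.4 times your usual seeding. Aim for about 90% endoderm, confirmed with SOX17 or KIT, titrating CHIR if needed. If NKX6.1 stays low, try shortening stage 3 or extending stage 4.

2. Aggregation is next. Losing a third isn't unusual, but uneven clusters differentiate unevenly. Try microwells at about 1,000 cells each, with 10 µM Y-27632 overnight.

3. Reagents follow, particularly BSA and activin. Match the old BSA grade, including whether it was fatty acid free, and borrow aliquots to swap individually. I'd leave Geltrex until last.

If you can get H9, run it alongside in small wells with your current reagents. If it reaches 30%, optimise for the iPSC line or try another clone, checking the karyotype first. If both do poorly, suspect reagents or handling.

Bank your next good progenitors to speed up later tests, and offer your PI a decision after two runs.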